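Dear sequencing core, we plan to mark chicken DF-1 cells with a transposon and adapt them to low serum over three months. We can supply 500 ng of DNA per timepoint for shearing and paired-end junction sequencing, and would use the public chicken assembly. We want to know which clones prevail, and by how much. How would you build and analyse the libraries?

Dear colleagues, the delicate choice is the rule for admitting reads, because one verdict will effectively cover everything from a given insertion. Strict rules tend to sacrifice real cases that break the expected pattern. Maize geneticists can lose the correct fertility-restoring gene by requiring its mutation in every fertile descendant, when some plants have acquired a different restorer.

Your exception would be a clone whose flank differs from the assembly. If it prevailed unseen, you would credit a runner-up. In vector integration work, BLAT at 95% whole-read identity can erase a dominant site, probably for that reason. We would suspect the same in DF-1, though only controls can tell.

We therefore propose BWA-MEM with no such cutoff, retaining confidently mapped reads that have at least 60 aligned bases and match exactly over the first three beyond the transposon. We would add unique molecular identifiers to the linker and count those, since shear lengths underestimate dominant clones even with statistical correction. Please also send several clones of independently measured copy number, including a single-copy one for mixtures at 50% and 75%. Suitable settings should recover every insertion and approximate both proportions.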